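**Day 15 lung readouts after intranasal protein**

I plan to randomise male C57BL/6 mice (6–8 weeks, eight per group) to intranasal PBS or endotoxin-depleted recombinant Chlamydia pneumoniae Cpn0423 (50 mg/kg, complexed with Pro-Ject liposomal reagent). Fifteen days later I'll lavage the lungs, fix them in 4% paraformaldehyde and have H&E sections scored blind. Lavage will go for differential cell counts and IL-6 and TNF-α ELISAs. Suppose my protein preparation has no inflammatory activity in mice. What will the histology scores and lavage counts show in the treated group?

If we take the protein preparation as inert, the remaining difference between our groups is Pro-Ject. Cationic lipids can irritate airways and recruit neutrophils, and PBS doesn't control for that.

Now let's draw the timeline. After a single dose, that response typically peaks within a few days and subsides over roughly one to two weeks, with IL-6 and TNF-α falling first. To change our day 15 result, the lipid would have to cause lasting injury.

Could the dose do that? At 50 mg/kg we are giving about 1 mg of protein per mouse, or roughly 20 mg/ml in a 50 µl instillation. We should check that this stays dispersed and how much lipid accompanies it, because a heavy, aggregated load could leave macrophage foci. With a dispersed, tolerated dose given once, persistent inflammation is the less likely outcome.

We therefore expect histology scores at or near PBS levels, similar lavage totals dominated by macrophages, few neutrophils and baseline cytokines. An occasional vacuolated macrophage wouldn't be surprising. A Pro-Ject-only group would help us attribute any positive result, but its absence doesn't change this prediction.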